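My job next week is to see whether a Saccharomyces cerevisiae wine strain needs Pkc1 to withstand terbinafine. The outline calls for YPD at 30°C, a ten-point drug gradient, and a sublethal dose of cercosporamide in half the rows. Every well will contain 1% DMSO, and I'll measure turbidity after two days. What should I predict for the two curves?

Solvent toxicity is the usual objection, but DMSO is equal throughout, so it can't account for a gap between them.

I'm less comfortable treating an added chemical as though it were a mutation. A mutation puts nothing into the medium, whereas an inhibitor is a second substance that may blunt the first. The cells could then be more vulnerable but less effectively attacked, with little net change.

Cercosporamide and terbinafine may be such a pair. In Candida albicans, impairing Pkc1 genetically causes terbinafine hypersensitivity, yet cercosporamide can miss this and reportedly lets hypersensitive mutants resist the drug. Inactivation is only a proposed explanation. I couldn't have guessed any of that from the pathway, because the same inhibitor enhances other ergosterol drugs. For my yeast it remains a suspicion, but the curves might coincide, or even separate the wrong way, and I'd call Pkc1 dispensable without having tested it.

I'll therefore build the experiment around staurosporine, the appropriate partner for terbinafine in C. albicans. The dose may not transfer, so I'll start with twofold steps from 5 to about 1,000 ng/mL and pick the highest that leaves roughly 90% of growth. I'll also put a terbinafine-hypersensitive strain in an inhibitory drug concentration with each inhibitor, and reject any that restores growth. If staurosporine passes and Pkc1 contributes, its curve should move toward lower terbinafine concentrations, a result I'd then confirm genetically.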